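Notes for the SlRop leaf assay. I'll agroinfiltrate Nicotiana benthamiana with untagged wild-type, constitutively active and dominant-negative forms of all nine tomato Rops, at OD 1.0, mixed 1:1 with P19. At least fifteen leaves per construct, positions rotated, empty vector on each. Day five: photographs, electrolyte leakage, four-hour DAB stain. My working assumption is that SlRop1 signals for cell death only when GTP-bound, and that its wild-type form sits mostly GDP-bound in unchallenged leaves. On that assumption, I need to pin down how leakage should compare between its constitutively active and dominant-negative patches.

The comparison follows from the nucleotide state of each protein. Constitutively active SlRop1 hydrolyses GTP poorly and stays in its signalling form without an upstream stimulus. The dominant-negative form remains GDP-bound or nucleotide-free and, on the stated assumption, cannot signal for death. Dying cells lose membrane integrity and release ions, so leakage should track the active form.

One risk is unequal accumulation, which is not checked for these untagged proteins. Poor expression of the dominant-negative form would leave its patch near background, just as predicted, so it cannot change the direction. Only a failure of the active form to reach an effective level would erase the difference. With a small GTPase, a dense inoculum, P19 and five days of expression, that is unlikely. Expression matters more when interpreting a negative result for any of the other Rops.

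A second risk is injury unrelated to SlRop1 signalling. Agrobacterium and P19 can cause some yellowing and leakage by day five, and the dominant-negative protein could disturb endogenous Rops by sequestering their exchange factors. To hide the contrast, either effect would have to approach the damage caused by outright cell death. That is not expected at this ordinary inoculum, and the empty-vector patch measures the infiltration background on every leaf.

Leakage should therefore be clearly higher in the constitutively active SlRop1 patches than in the dominant-negative patches, probably with visible necrosis and stronger DAB staining. The dominant-negative patches should sit near empty vector, and wild type should be close to them or slightly higher, since overexpression can enlarge a small GTP-bound pool. The dominant-negative form need not fall below empty vector, because unchallenged leaves have little death signalling to suppress. The assumption sets this direction but not the fold difference, which is best measured as a percentage of total conductivity within each leaf.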